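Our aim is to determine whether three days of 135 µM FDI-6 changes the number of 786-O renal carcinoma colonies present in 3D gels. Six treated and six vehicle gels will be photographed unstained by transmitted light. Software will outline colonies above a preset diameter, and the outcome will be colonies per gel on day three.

Count colonies directly from the transmitted-light images, applying the same diameter threshold to both groups. This FDI-6 exposure does leave about half of 786-O cells in gels without a Hoechst-visible nucleus, which causes undercounting when software finds cells by their DNA stain. Our colonies are found by their outlines, so nuclear staining has no bearing on detection. The outcome describes colonies present on day three and makes no claim about their future growth. We will compare treated and vehicle counts as planned, with each gel as one replicate.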